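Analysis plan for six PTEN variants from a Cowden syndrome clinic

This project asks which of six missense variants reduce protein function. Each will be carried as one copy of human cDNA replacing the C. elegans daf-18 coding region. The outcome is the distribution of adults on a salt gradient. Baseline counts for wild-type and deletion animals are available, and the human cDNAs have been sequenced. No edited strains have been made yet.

Variant work will begin only after reference PTEN rescues. We will avoid simply retaining both daf-18 flanks, because that arrangement can yield transcript without function and make harmless alleles look null.

Every PTEN strain will carry the native promoter, GFP::T2A, in-frame PTEN with its stop codon, and the unc-54 3′ UTR, with the selection cassette retained downstream. Support for this design is limited to one gene and does not single out a component, so we will adopt it whole. The matched null will omit PTEN.

The unit of analysis will be a plate of 100–200 adults, scored after 40 minutes on an overnight gradient from a 50 mM NaCl plug. Its index will be (salt count − control count)/(salt count + control count).

With wild type run the same day, the reference must exceed the null by comfortably more than plate variation. Positive RT-PCR will not satisfy this requirement. Failure will trigger array overexpression in the relevant tissue, where rescue would prompt a redesign of expression.

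Variants will then be compared with reference PTEN, with G129E as the inactive control.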